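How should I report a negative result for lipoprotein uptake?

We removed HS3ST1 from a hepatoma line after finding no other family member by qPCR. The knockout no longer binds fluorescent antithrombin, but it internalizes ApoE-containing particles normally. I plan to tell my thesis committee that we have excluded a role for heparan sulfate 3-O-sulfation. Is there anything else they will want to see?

Best answer: They will want evidence that the modification is gone. Antithrombin reports on a subset of 3-O-sulfated sites, and negative qPCR cannot establish that the others are absent. A knockout like yours may keep well over half of its measurable 3-O-sulfated material, although little is known about how this varies among lines. So far, you have excluded only a requirement for the antithrombin-binding sites made by HS3ST1.

Ask a glycomics facility to compare parent and knockout by LC-MS/MS after heparin lyase I and II digestion. Specifically request 3-O-sulfated tetrasaccharides, with carbon-13 standards for several motifs added before digestion, since routine disaccharide analysis misses them. Multiply each native-to-standard peak area ratio by the amount of standard, then compare individual species and totals. Anything outside the panel stays unmeasured.

Meanwhile, treat cells with heparinase to learn whether particle uptake needs heparan sulfate at all. If it does, compete binding and uptake with synthetic oligosaccharides differing only by a 3-O-sulfate. Stronger competition indicates a preference for that motif, though extra charge could explain it.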